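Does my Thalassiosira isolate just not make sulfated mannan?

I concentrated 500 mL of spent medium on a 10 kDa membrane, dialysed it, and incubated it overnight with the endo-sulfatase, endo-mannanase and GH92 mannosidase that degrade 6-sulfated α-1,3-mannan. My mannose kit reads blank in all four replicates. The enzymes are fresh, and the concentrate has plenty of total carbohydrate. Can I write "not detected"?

Best answer: Write "inconclusive" for now. Active enzymes can fail completely on diatom exudate, and your membrane kept the other polymers along with any mannan. The evidence for this is limited and the inhibitor is unknown, although sulfated fucans are suspects. Replicates would all fail alike.

Purify by anion exchange first. Try washing with 1.35 M NaCl and eluting with 2.5 M, then desalt. Since your isolate is new, collect salt steps and find the mannose-rich fractions by acid hydrolysis. Digest with 0.01–0.1 mg/mL of each enzyme in 10 mM MOPS, pH 7.5, with 0.5 M NaCl and sea salts, alongside a heat-inactivated control.

Your kit also misses the main product, which is mannose-6-sulfate. Either add an exo-acting mannose-6-sulfate sulfatase before measuring mannose, or measure reducing sugars with PAHBAH.

If the result is still blank, spike equal amounts of pure mannan into the purified sample and into buffer. A smaller gain in the sample calls for more purification. Matching gains justify "not detected", though differently structured mannans remain possible.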